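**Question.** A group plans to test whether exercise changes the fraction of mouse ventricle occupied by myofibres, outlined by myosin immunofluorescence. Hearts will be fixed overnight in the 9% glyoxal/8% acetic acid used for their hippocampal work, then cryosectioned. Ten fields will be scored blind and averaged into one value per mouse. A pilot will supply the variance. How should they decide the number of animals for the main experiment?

**Model answer.** Treating fields as independent replicates is the familiar error, but averaging within each mouse avoids it.

The calculation does, however, rest on a preparation imported from another tissue without testing. A mixture that preserves one specimen well can contain ingredients that damage another. Such damage affects every replicate, so adding replicates only measures the damaged state more precisely.

Here the import is strongly acidified glyoxal. In mouse heart it abolishes sarcomere staining, makes the tissue brittle and shrinks the fibres. Expect them to fill only about three-fifths of the image, against nearly nine-tenths after paraformaldehyde (PFA). These effects couldn't be predicted from brain, and their mechanism is unknown. The pilot would describe shrunken, poorly outlined muscle, and a real exercise effect could be lost however many mice were used.

The group should settle fixation before estimating variance. The starting point for heart is plain 3% glyoxal, made from 3.75 mL of 40% stock and 46.25 mL PBS, without acetic acid or ethanol. Merely reducing the acid is a poor compromise, since even 0.8% severely weakens staining of junction proteins. They should perfuse with PBS and then fixative, immerse overnight at 4°C, and include brief and overnight PFA controls. After confirming clear myosin bands and checking eosin sections for widened gaps, they should calculate animal numbers from the between-mouse variance of the plain glyoxal hearts.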